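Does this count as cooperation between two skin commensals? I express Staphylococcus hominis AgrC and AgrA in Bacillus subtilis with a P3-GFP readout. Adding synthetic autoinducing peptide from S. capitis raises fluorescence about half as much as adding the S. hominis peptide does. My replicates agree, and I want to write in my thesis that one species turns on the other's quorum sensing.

You can't conclude that yet, because native inhibitors can look just like this in B. subtilis. AIP-III inhibits AgrC-I in S. aureus, yet gives about 70% of the cognate response in Bacillus. Size is unreliable too, since basal AgrA activity can compress the window to around twofold. Your receptor needs its own check. Hold the S. hominis peptide at an activating concentration and titrate in the S. capitis peptide. If fluorescence per OD600 falls, you have a partial agonist in this host. Either way, confirm the direction in an S. hominis reporter before claiming activation.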